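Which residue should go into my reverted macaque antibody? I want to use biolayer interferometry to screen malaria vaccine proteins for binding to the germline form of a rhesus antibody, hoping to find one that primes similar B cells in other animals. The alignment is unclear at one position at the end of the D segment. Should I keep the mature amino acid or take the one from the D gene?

Unexposed animals might favor a third. That happens in human HCDR3s resembling the HIV antibody PG9, which is reason to check in macaques. Search several unexposed animals' repertoires for loops of your length matching your reverted sequence from the D motif onward, with a wildcard at the doubtful site. Tally each clonotype once per animal and take the consistent winner. You get a usable screening reagent, without proof that it finds better immunogens. Screen with it, then verify hits on varied natural precursors, since they may bind your construct alone.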